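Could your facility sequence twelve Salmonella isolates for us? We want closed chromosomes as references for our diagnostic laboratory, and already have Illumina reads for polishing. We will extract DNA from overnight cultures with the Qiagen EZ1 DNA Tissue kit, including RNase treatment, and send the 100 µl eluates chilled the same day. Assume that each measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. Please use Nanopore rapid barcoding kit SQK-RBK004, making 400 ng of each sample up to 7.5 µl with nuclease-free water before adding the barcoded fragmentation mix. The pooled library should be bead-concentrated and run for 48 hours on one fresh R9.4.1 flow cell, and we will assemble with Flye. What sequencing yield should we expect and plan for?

Twelve Salmonella chromosomes total about 58 Mb, so 50-fold coverage requires roughly 3 Gb, or nearer 5 Gb after allowing for uneven barcodes and unclassified reads. A fresh R9.4.1 flow cell with a good rapid library commonly delivers 5 to 15 Gb. Fragments above 30 kb should give enough reads spanning the ribosomal operons, and same-day chilled transport threatens little damage. Qubit measurement after RNase treatment makes the stated mass credible.

At 55 ng/µl, however, 400 ng occupies 7.3 µl, leaving only 0.2 µl for water. The fragmentation reaction will therefore consist of nearly three-quarters raw eluate. EZ1 extraction binds DNA to magnetic silica in chaotropic salt, and traces of salt, wash alcohol or particles can accompany it into the final tube. Neither Qubit nor fragment size tests for these, and an A260/280 of 1.85 is compatible with substantial salt carryover.

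Would the later bead concentration deal with them? It should protect the pores, but it comes after the transposase has had its only opportunity to act. Any molecule left untagged by an inhibited enzyme cannot accept a sequencing adapter, although it will still bind the beads and register as DNA. The pool could thus look plentiful while leaving most pores idle. Because all twelve samples share one extraction method, they would suffer together, and running for 48 hours would not compensate. A yield of 1 Gb, for example, would give at most 17-fold average coverage, probably leaving the weaker barcodes unclosed. Illumina polishing would not join those gaps.

Inhibition is not demonstrated here, but the measurements do not justify promising a normal yield from untreated eluates. Each contains about 5.5 µg, so there is ample material to absorb purification losses.

The facility should gently bead-clean each sample before barcoding, elute in about 50 µl of 10 mM Tris and remeasure it for the 400 ng input. With that change, plan on about 5 Gb, with moderate confidence of exceeding it and closing the chromosomes.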